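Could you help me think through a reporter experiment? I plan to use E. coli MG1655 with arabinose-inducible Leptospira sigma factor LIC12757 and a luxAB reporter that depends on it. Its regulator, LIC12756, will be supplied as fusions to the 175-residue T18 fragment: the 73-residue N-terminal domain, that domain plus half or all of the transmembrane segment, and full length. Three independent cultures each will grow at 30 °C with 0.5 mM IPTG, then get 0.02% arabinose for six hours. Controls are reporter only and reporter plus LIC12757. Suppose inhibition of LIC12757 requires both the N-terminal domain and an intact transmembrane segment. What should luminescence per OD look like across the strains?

You should see a step between the half and complete transmembrane constructs. The reporter-only strain will give low background light, and reporter plus LIC12757 will give a high signal. The N-terminal domain alone and the domain with half the segment should both stay near that high level. The domain with the whole segment and full-length LIC12756 should both be clearly lower, moving towards background without necessarily reaching it.

Arabinose supplies the sigma factor, which directs RNA polymerase to the luxAB promoter. The regulator has already been induced with IPTG, so an active version can capture sigma as it is made. On your assumption, only the two longer constructs have everything needed to do that. Half a transmembrane segment is not an intact one, so there is no reason to expect half the inhibition. The two active constructs need not give identical values, because the depth of repression depends on how much of each accumulates relative to sigma.

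The size of T18 is worth a moment's thought, since it is more than twice as long as the N-terminal domain. To change this pattern, it would have to block the two active constructs or confer inhibition on the short ones. T18 is a separately folding fragment routinely fused to small domains and membrane proteins, and it has no expected affinity for a sigma factor. It is also present in all four constructs. Repression by the longer pair would show that the domain can work with the tag attached, while bright signals from the shorter pair would show that the tag does not itself silence the reporter. I would not change the prediction on its account.

Expressed relative to the LIC12757 control after background subtraction, your two short fusions should therefore be near one, and your two long fusions well below one, across the three cultures.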